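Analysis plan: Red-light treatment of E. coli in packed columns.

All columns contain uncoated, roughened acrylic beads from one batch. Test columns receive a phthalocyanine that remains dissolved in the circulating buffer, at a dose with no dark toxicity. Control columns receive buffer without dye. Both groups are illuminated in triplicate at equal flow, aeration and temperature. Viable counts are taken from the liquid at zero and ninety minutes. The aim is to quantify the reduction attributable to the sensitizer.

We will subtract the control loss in the usual way. That would be unsafe if the sensitizer coated the beads, since a fluorinated coating can nearly eliminate adhesion to rough polymer, making the bare background too large and the estimated killing too small. Here the dye stays in solution, so both groups present the same surface. For each column we will compute L = log10(initial count / final count). The reported effect will be mean test L minus mean control L, with a 95% confidence interval.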